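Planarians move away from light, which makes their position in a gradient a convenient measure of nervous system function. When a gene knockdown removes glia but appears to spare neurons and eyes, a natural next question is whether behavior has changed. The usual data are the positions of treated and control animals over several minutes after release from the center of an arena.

An undisturbed worm may manage this task despite glial loss, so a fair test includes prolonged demand. Assay both groups, give them about 20 minutes of uninterrupted orbital shaking under a lamp, and assay them again without a rest. A momentary startle may be insufficient. Look for a greater decline among depleted animals, which may now arrive late or fail within five minutes while controls remain competent. Support for this procedure is still narrow, and equipment varies, so first verify that your own controls tolerate the treatment.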